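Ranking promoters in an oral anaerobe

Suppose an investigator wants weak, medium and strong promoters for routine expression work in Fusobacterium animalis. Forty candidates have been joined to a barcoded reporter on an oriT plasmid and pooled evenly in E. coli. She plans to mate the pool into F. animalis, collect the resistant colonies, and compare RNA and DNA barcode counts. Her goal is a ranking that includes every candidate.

Only promoters that arrive can be ranked, and small matings lose many because untreated recipients yield just 10^-8 to 10^-7 transconjugants each. Capturing all k candidates with 95% probability takes approximately k × ln(20k) independent transfers. Forty therefore need about 270, or 3 to 30 billion untreated recipients. Incubate recipients in 12% (vol/vol) ethanol for 15 minutes, wash, and then add donors. This may give fourfold better efficiency, while 42°C heat may give no improvement. Evidence is sparse, so check total yields against heated and untreated portions, and confirm every barcode before ranking.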